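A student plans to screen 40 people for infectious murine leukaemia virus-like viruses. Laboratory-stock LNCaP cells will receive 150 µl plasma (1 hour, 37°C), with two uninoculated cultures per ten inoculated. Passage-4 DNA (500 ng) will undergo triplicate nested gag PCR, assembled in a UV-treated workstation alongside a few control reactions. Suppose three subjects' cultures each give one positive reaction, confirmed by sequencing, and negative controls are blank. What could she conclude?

I start with what nested PCR responds to: any matching gag DNA, down to about one molecule. That could be a new provirus, but also stray amplicon, plasmid or mouse DNA in the cells or reagents. A mouse genome carries dozens of related proviruses, so a fraction of one cell is enough.

What would infection look like? My 500 ng represents roughly 50,000 cells. A virus spreading through permissive LNCaP for four passages should put many copies into every replicate. One positive in three suggests template at the detection limit, just what I would expect from sparse contamination with no virus in anyone's plasma.

Do the blanks reassure me? With 40 inoculated and eight uninoculated cultures, three random hits would all miss the uninoculated ones nearly 60% of the time. A few reagent blanks add little, and sequencing identifies the product without showing that it came from plasma.

She could conclude only that she detected sporadic MLV-like DNA, most likely contamination, with no demonstrated infection. I would test the stock, extracts and reagents for mouse IAP and mitochondrial DNA, compare the sequences with endogenous and laboratory viruses, and run equally many mock cultures. Claiming infection would need repeat isolation from fresh plasma, rising copy number and cell-free transfer to clean cells.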